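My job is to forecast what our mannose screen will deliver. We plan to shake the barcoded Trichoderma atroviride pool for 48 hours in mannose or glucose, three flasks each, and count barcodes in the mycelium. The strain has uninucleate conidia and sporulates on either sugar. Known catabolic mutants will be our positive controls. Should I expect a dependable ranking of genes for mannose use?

What strikes me is that this design treats the culture as a well-stirred crowd of independent individuals. Shaking can only mix things that come apart. Where growth builds connected masses, an individual that gets ahead by accident can stay ahead, and its descendants may swamp the sample.

Here those individuals are germlings, and their luck probably explains why liquid scores in this fungus repeat so badly. My forecast is a correlation near 0.1 between flasks. The catabolic controls may well drop out anyway, since a mutant that can't feed has no head start to exploit. That could tempt me to trust a ranking that is mostly noise.

Growing on agar and sampling the next generation of conidia should bring the correlation to around 0.6. I couldn't have deduced either figure, and both rest on slim evidence, so I'll treat them as planning values.

I'll propose changing to plates. One batch of fresh conidia will supply the starting reference and the inocula for minimal agar containing 1% mannose or 1% glucose. After roughly 84 hours at 28 °C, I'll harvest and mix the new spores, keeping replicates separate, and check their agreement in a pilot. Generally poor sporulators should fall on both sugars, so I'll list only genes depleted on mannose relative to both the reference and glucose.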